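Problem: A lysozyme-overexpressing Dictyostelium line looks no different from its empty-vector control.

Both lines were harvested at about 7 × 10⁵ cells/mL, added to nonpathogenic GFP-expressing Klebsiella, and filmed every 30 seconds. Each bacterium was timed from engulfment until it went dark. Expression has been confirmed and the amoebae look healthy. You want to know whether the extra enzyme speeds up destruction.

Remedy: Slow the control first. Amoebae from sparse cultures already destroy Klebsiella in 3–5 minutes, leaving little time to save. Harvest controls at 0.7, 2, 3.5 and 5 × 10⁶/mL, and pick the lowest density giving median fluorescence survival of 15–20 minutes with normal movement and feeding. Fix that density, then repeat with both lines closely matched, because a denser control makes the overexpressor look falsely fast. The slowdown is known from one amoeba background and one bacterial strain, so do not skip calibration. Report any acceleration as applying to dense cultures.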